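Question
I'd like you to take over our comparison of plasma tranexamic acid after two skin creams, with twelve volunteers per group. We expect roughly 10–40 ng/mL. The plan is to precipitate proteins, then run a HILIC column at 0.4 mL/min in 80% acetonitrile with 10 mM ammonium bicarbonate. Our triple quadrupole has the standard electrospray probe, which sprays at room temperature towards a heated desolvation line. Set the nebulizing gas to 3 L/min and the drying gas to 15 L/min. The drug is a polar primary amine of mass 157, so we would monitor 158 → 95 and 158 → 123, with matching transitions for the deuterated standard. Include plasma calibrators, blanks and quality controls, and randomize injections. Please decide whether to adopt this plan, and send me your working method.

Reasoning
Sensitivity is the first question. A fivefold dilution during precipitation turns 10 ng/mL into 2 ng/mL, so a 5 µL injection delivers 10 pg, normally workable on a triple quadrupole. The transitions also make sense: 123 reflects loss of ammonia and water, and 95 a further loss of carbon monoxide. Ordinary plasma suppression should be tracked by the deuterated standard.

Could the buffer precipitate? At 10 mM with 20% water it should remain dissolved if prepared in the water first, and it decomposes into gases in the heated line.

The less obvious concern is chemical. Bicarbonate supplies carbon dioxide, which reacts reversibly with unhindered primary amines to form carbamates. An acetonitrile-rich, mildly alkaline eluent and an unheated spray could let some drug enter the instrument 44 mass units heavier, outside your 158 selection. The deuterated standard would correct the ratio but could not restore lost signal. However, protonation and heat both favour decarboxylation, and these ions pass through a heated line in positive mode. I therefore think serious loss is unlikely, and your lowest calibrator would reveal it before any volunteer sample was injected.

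The same question applies to something far more abundant, however. The eluent is 80% acetonitrile, which accepts hydrogen bonds from an ammonium group, so protonation favours this attachment. An unheated probe at 0.4 mL/min may not dry the ions fully, and much of the drug could arrive at 199, where both planned transitions would discard it. I cannot calculate the proportion, but with only 10 pg injected it could cost us the study's whole concentration range.

I will therefore settle the precursor first, by injecting drug through the column at the intended flow and recording full scans at nebulizing flows of 1, 1.5 and 3 L/min. If 199 dominates despite strong drying, I will quantify with 199 → 95 and confirm with 199 → 123, which are more selective than simple solvent loss, and follow the deuterated standard's adduct too. I will keep 158 only if it performs better in plasma extract.

The working method is to precipitate 100 µL of plasma with 400 µL of acetonitrile containing the standard, centrifuge and inject 5 µL under your HILIC conditions, with the source settings then fixed. Plasma calibrators will span 5–100 ng/mL. Once accuracy and precision are within 20% at 10 ng/mL, volunteer samples will run in random order with your blanks and quality controls.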